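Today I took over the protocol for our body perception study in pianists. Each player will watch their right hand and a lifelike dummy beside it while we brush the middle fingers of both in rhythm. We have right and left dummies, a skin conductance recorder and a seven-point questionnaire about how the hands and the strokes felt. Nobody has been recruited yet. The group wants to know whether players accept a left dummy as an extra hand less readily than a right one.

The real hand stays visible throughout, and that changes what I should expect from the left dummy. Players may own it less and still feel the brush on both hands about as strongly. If I collapse the questionnaire into one number, the touch answers could dilute the ownership difference enough to halve our power. Keeping them apart is my most important decision.

First, I'll define separate scores for owning the dummy, owning two hands, feeling double touch and disowning the real hand. Dummy ownership will be primary, worded as "The dummy felt like my hand." Anyone could deny having "two right hands" just by noticing the left dummy's thumb.

Second, I'll write down the predictions. Ownership should be lower with the left dummy, and double touch should change little. Strong touch there won't count as ownership or as a failed control.

Third, I'll size the study for its subtlest comparison. Side has a moderate effect on ownership ratings and probably a smaller one on skin conductance, so I'll plan for about fifty players and refine that after piloting.

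Fourth, I'll counterbalance the order and calculate each player's right-minus-left ownership difference. The paired test is t = mean difference/(SD of differences/√n), and dz = t/√n. Touch gets the same calculation as a secondary outcome.

Fifth, before claiming that the two come apart, I'll subtract each player's touch difference from their ownership difference and test that against zero. Evidence for preserved touch is sparse, and a small decline is possible. I'll call it unchanged only if it passes an equivalence test with preset bounds.

Last come the checks. I'll compare skin conductance responses to a staged threat to each dummy, as an independent measure of ownership. I'll compare ratings of touch on both hands at once with ratings of touch switching between them. I'll also confirm that players still own their real hand, since the evidence on that is mixed.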